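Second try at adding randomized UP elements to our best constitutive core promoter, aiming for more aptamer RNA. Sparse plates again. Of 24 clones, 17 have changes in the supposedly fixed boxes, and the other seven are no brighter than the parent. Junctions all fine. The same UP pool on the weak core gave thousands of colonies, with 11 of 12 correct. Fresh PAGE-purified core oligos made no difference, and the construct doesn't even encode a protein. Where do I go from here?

You're most likely selecting against excessive transcription, which can burden cells or disrupt plasmid replication without any protein. The best UP variants probably die, leaving broken promoters and unimproved ones, so those seven don't show that you've reached the promoter's limit. I'd stop reordering oligos or picking more survivors and do this:

1. Rebuild at lower copy, preferably in pSC101 since even p15A may be too high, with a strong double terminator after the aptamer, running the weak core alongside. Recovery of colony numbers and intact boxes would support selection.
2. If losses persist, add an operator, clone under repression and induce briefly to screen. Plating with and without inducer tests toxicity directly. Try integrating at single copy if it must stay constitutive.
3. If yield, intact boxes and UP composition approach the weak-core library's and clones are still no brighter, the core may already be near its maximum initiation rate. Stabilize the aptamer with an F30 or tRNA scaffold to accumulate more RNA instead, checking growth in case the RNA itself is toxic.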